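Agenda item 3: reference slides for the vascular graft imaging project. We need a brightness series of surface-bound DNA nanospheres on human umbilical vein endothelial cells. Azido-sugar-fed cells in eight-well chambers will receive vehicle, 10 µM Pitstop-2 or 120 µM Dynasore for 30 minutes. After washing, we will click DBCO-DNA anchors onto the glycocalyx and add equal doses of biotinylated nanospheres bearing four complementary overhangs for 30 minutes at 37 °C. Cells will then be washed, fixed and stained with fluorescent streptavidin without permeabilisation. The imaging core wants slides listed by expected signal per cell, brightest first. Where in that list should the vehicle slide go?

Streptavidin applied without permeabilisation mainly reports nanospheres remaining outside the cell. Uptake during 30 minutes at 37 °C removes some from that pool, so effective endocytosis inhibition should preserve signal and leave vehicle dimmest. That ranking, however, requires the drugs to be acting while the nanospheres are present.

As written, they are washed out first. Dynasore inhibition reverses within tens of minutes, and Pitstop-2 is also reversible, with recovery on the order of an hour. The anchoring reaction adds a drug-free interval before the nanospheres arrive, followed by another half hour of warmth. The doses, 10 µM Pitstop-2 and 120 µM Dynasore, also deserve attention, because neither compound acts solely on endocytosis. Nominal reversibility does not establish that the surface is normal when anchors are attached. Could treated cells capture fewer spheres? Equal particle doses fix only the supply, and four overhangs help only where anchors are present and accessible. Any deficit created during the click step could carry through to staining.

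Principle alone cannot say whether such a deficit arises, or whether it outweighs reduced uptake. That had to be tested by experiment. Endothelial cells pretreated with either drug tend to carry fewer nanospheres on the surface as well as fewer inside, even after washing and with synthetic anchors. The reason remains unknown, and the evidence is slim, supporting a direction more than a magnitude.

Put vehicle at the top of the list, since both inhibitor slides are likely to lose surface signal. Their order relative to each other is uncertain, so settle it with a quick background-subtracted reading of signal per cell before handing over the set.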